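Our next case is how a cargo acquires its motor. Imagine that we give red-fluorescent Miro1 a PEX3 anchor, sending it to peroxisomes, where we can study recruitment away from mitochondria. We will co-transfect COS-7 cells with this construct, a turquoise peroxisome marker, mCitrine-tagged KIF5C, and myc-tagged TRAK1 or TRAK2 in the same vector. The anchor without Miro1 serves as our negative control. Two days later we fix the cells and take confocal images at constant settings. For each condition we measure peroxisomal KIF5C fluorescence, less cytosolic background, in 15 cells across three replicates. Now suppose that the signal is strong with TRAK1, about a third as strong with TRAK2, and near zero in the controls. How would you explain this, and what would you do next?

Let's draw the chain: peroxisome, PEX3 anchor, Miro1, TRAK, KIF5C. The anchor alone gives almost nothing, so recruitment depends on Miro1. Swapping the adaptor changes the signal threefold, and we need to ask which link accounts for that.

Could we simply have less TRAK2? Using the same vector makes similar expression reasonable, although it doesn't guarantee equal stability or loading onto Miro1. To explain everything, we would need roughly threefold less TRAK2 on the organelle. That is possible, but the direction of our result fits the known preferences of these adaptors: TRAK1 engages kinesin-1 readily, whereas TRAK2 binds it less well and favours dynein.

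Could movement distort our measurement? Kinesin can pile peroxisomes up at the cell edge, and overlapping organelles look brighter. That could alter the size of the difference, but extra piling with TRAK1 would itself reflect more motor activity, so it is unlikely to reverse the ranking. Dividing KIF5C by the red Miro1 signal in the same mask largely corrects for it.

Our best explanation is that Miro1 recruits KIF5C through either adaptor, with TRAK1 doing so more efficiently, although the threefold signal is not an affinity ratio. Next we stain for myc in far red and compare KIF5C per unit of peroxisomal TRAK, in cells with similar motor expression. We expect TRAK1 to stay ahead, and equal ratios would instead point to adaptor supply or loading. We also omit TRAK to measure the contribution of endogenous adaptors. Then we swap the N-terminal kinesin-binding regions to map the difference, and image live to see whether greater recruitment gives more outward transport.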